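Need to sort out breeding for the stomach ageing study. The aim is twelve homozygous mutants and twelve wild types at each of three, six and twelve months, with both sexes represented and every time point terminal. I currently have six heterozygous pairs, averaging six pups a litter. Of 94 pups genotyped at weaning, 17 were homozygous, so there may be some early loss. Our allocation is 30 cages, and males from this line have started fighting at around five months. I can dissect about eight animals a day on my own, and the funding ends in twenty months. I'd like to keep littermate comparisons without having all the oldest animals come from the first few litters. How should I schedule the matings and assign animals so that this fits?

I would expand to ten pairs and recruit for about five months, with the last twelve-month animals born by month six. At your 18% yield, 36 homozygotes need about 200 pups, so aim for 240 to cover losses. Six pairs producing monthly litters would take nearly seven months. Your 17 of 94 is still compatible with 25%, but count pups at birth to check for early loss.

- Set up the extra pairs now, or as soon as heterozygotes mature, and replace any unproductive after two months.
- Genotype before weaning, keeping each mutant with a same-sex wild-type littermate where possible.
- Randomise these pairs across all three ages within each birth month, aiming for six per sex per age, plus two or three spare pairs at twelve months. Fill late shortfalls in the younger groups.
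- Budget ten cages for breeding, seventeen for study animals at about four each, and three for separations. Three-month collections and retired breeders will free space before fighting peaks.
- Group males at weaning, never remix them, and transfer nesting material at cleaning. Agree a separation rule for both genotypes and record single housing.
- Book about twelve to fifteen dissection days, keeping littermates together and fasting consistent.

Review numbers at month three. If you are behind, prioritise the twelve-month group, since younger groups can be bred later and collected alongside it.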